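Can a tag give a protein an ability that it lacks? In yeast, a cloned gene that accidentally acquires a foreign tail can rescue a defect that the normal gene cannot, for unknown reasons. A detection tag on the same end can do likewise, falsely confirming the result. Anything attached to a protein may contribute to its success.

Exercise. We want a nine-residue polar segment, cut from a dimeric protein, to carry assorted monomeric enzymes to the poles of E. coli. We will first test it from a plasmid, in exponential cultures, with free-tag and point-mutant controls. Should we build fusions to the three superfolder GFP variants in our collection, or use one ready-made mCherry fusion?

Solution. A single fusion would have to represent the segment with every future cargo, yet each attachment can create contacts of its own. mCherry corresponds to the yeast tail, and polar foci to rescue. We could approve an anchor that fails with every enzyme. Diffuse controls would show only that the sequence is necessary.

Unlike the yeast case, this one has a probable mechanism that we can vary. Although called monomeric, mCherry seems to associate enough to replace a deleted dimerization domain. Choose the GFP series, making sure that it contains a strict monomer, with lysine or arginine at position 206, and two dimerizing versions, with alanine at 206 or tyrosine at 149. Keep linker, tagged end and protein level alike. If the monomeric fusion localizes, the anchor needs no added dimerizer. If only the other two do, and free tags are diffuse, it works when dimerized.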